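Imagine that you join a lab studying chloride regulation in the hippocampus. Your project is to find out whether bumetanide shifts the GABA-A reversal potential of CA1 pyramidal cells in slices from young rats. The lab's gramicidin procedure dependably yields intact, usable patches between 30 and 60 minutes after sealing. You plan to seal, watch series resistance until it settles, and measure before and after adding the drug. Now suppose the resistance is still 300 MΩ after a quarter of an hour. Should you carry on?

You should, and I want you to see why, because there is a preparation in which I would tell you to pull off.

That preparation is the living mouse, with blind patches on layer 2/3 pyramidal neurons and gramicidin mixed fresh and warm at 80 μg/mL. Successful patches there come down to about 50 MΩ within 10 minutes. Experience suggests that a seal still above 100 MΩ at that point won't become usable, so you change pipettes and probably save 20 to 50 minutes. Even there, it is a working rule. Slow patches may be given up or lost before they can mature, and the reason the good ones are so quick remains unsettled.

Now, what did I tell you about your lab? Its slice procedure dependably gives intact patches between 30 and 60 minutes. You already know that slow patches mature in your preparation. A high reading at a quarter of an hour is just what you would expect from a cell that will be ready later. Import a 10-minute limit, which isn't established for slices or rats anyway, and you would spend the day throwing away good cells.

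So here is what you do. First, prepare the pipette exactly as the lab always does, and note when the gigaseal forms. Second, apply small test pulses and follow series resistance for up to the usual hour. Third, hold off on the baseline until access is stable and meets the lab's criterion, since a drifting voltage error could pass for a drug effect. Fourth, measure the reversal potential, wash in bumetanide, and measure again, checking resistance both times. Throughout, watch for rupture. With a high-chloride pipette, it appears as a sudden, lasting swing of the reversal toward 0 mV, and that cell is excluded.

As for the seal in front of you, leave the pipette where it is and give it the rest of its hour.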